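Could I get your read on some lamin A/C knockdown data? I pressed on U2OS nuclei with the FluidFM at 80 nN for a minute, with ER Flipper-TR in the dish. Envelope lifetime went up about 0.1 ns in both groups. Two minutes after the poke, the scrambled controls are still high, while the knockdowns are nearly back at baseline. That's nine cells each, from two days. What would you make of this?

My best guess is that lamin A/C helps keep the envelope under tension after loading, and that softer knockdown nuclei shed it sooner. With nine cells over two days, that is promising but preliminary, and I'd check four alternatives.

- The knockdowns may be rupturing, which would also release tension. Repeat the poke with a far-red NLS reporter and watch for leakage. If it leaks, try 20 to 40 nN or a blunter probe.
- If your tip is a pyramid, withdrawal may stress the envelope again, so the groups could differ in that response as well as in recovery. Compare the last frame in contact with the first after lifting. If lifetime jumps, try a sharpened cylinder, which tends to release cleanly but punctures at lower force.
- The same force probably indents knockdowns further. Compare depths in your existing force curves, and add a depth-matched group if they differ.
- Shape recovery may shift the focus or mix ER into your envelope mask. Redraw the mask for each frame and analyse peripheral ER separately.

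I'd do the rupture test first, since it most changes the interpretation. Then aim for 15 to 20 cells per group across at least three transfections, imaging immediately after withdrawal, every 30 seconds for two minutes and every minute out to ten. Include untouched neighbours to catch drift. If the controls never recover, look for damage or membrane stuck to the tip.

Compare the change from baseline at two minutes directly between groups, plotted by day. If the gap holds in intact nuclei, with confirmed knockdown and a second siRNA, I'd believe it.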